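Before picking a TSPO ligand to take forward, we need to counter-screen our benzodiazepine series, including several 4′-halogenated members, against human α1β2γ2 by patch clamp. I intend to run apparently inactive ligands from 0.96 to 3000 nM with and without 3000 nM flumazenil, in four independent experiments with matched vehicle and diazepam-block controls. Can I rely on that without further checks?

Yes, that design catches the inhibition some 4′-halogenated benzodiazepines show only with flumazenil, which a single curve misses. Two flat curves justify "no detectable modulation under these conditions".

A dip below the GABA-plus-flumazenil baseline needs one follow-up. In the same cells, record GABA, add flumazenil, then add 3000 nM ligand, correcting for rundown with time-matched flumazenil wells. If the last response is clearly the lowest, report inhibition in the presence of flumazenil and leave the mechanism open. Take forward a ligand that is flat in both arms.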